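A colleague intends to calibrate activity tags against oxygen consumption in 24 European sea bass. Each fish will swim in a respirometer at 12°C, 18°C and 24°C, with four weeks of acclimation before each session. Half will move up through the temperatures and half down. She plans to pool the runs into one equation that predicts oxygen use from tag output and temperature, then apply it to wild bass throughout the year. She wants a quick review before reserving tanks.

A fish's metabolic rate in the cold can depend on what it went through more than a month earlier. Fundulus heteroclitus acclimated and tested warm first have lower cold metabolism than those tested cold first, yet the two are not detectably different in the warm. Reversing the sequence for half the animals cannot cancel a shift that occurs at only one end.

Whether bass do this on her schedule needs checking. If the killifish effect comes from slow adjustment to cooling, her descending fish could still be adjusting at 12°C, and her winter predictions would partly reflect the laboratory calendar. I recommend these steps.

1. Decide what error in cold oxygen consumption would matter for the field estimates, say 5%.
2. Hold about 15 bass at 12°C. Take 15 matched bass through the whole descending schedule, including the warmer swimming trials and the final four cold weeks.
3. Measure both groups at 12°C on the same days. Calculate a confidence interval for their difference in oxygen use at equal tag output.
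4. If that interval allows an important gap, try about eight weeks at 12°C for every fish, then test in ascending order at four-week intervals. Should she need both directions, six to eight weeks for the last cooling step may be enough, but she must confirm in spare bass that the gap closes.
5. Keep constant-temperature controls to reveal changes due to time or repeated swimming.
6. With both directions in the data, include a temperature-by-order interaction and a random effect for fish. Contrast the orders at each temperature and refit the calibration within each. Matching curves at 24°C do not vouch for those at 12°C, and a mismatch at 12°C does not show which is right.

She should reserve tanks for the pilot now, and commit to her original calendar only if the whole interval falls within her margin.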